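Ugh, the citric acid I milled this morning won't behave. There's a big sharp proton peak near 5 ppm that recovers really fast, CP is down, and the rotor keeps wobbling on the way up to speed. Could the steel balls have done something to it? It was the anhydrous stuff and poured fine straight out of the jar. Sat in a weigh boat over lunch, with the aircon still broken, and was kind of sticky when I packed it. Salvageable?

Yes, very probably. It sounds as though it picked up water over lunch. Freshly milled citric acid has plenty of disordered surface and gets sticky in warm, humid air. The resulting liquid film gives a sharp, quickly relaxing peak near 5 ppm, while mobile material cross-polarises poorly and clumps unbalance the rotor.

Stop spinning it and unpack it, since a crash or acid leak could damage the probe. Wash and dry the rotor and cap, and check both for damage. Spread the powder thinly and dry it overnight under vacuum over fresh desiccant, at room temperature to start with. Finish at about 40 °C if needed, until the mass is constant. Avoid putting it straight into a hot oven, where it can dissolve in its own water and cake.

Break it up gently and pack it in small, even portions, ideally in a nitrogen glove bag, using a tight cap. Check that it spins steadily at 2 to 3 kHz before going faster, and retune. The sharp peak should have largely gone and CP should be back. Remeasure the proton T1 first, though, because dry citric acid relaxes slowly and your old recycle delay could make a good sample look bad.

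If the carbon spectrum still differs from the starting material, check for monohydrate by powder diffraction and dry for longer if it's there. Steel debris is much less likely, as it could shorten T1 but wouldn't explain the stickiness or sharp peak. Only chase it if the dried powder looks grey, has specks that follow a magnet, or gives unusually broad lines. In that case, mill a fresh batch in zirconia.

The catch is that drying won't restore the freshly milled state, because moisture lets disordered material recrystallise. If the effect of milling is what you're studying, or it has turned to syrup, start again, then open the jar under dry gas and pack immediately.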